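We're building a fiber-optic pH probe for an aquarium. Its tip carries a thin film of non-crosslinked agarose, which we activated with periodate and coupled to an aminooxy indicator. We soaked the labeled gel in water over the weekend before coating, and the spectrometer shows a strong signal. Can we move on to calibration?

Purify the coating material first. Even thin agarose retains unreacted indicator for days, and its gradual escape would make your calibration drift. Dissolve the labeled polymer fully in DMSO, precipitate it with acetone and leave it in fresh acetone overnight. Rinse, dry and recast it. Because clean soak water cannot prove that the remaining dye is attached, borrow a confocal and bleach several small spots inside the gel, following one for 1–2 hours. Returning fluorescence means you should purify again. When the spots stay dark, recoat the fiber and calibrate.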